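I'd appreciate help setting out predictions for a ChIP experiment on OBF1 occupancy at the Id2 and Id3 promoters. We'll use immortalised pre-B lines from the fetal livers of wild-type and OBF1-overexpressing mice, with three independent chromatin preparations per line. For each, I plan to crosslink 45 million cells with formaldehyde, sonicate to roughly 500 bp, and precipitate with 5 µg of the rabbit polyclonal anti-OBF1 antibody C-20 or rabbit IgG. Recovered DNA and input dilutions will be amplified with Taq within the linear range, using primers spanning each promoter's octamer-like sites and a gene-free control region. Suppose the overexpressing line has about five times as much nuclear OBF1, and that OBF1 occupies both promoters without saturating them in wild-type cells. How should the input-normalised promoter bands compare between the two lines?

Let's imagine that IgG and the gene-free region both look clean, yet our comparison is wrong. What could they have missed? One candidate is C-20 recognising another protein at these promoters, since IgG doesn't share its binding sites and the gene-free region may lack that protein. This would add a roughly constant signal to both lines. If true binding rose threefold and cross-reaction supplied half the wild-type band, we would still see a twofold rise. To erase the difference, the unwanted signal would have to dominate at both promoters. Nothing here suggests that, and we are supposing that OBF1 really occupies them. OBF1-deficient cells would test specificity if we needed to prove occupancy independently.

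We might also ask whether extra OBF1 has anywhere to go. It is recruited by Oct1 or Oct2 bound to octamer-like DNA, so those complexes set a ceiling. Since the sites aren't saturated in wild-type cells, there is room for a rise. In a rough, simple binding model, five times as much free OBF1 takes a site from 10% to 36% occupancy, or from 50% to 83%. That compresses the difference while preserving its direction. Crosslinking may capture only some of these complexes, but the fraction should be similar in both lines, and linear-range PCR with input normalisation preserves the comparison.

We should therefore expect stronger input-normalised Id2 and Id3 bands in the overexpressing line, plausibly by roughly two- to fourfold, with less if wild-type occupancy is already high and close to fivefold only if it is very low. The two promoters need not rise equally. Wild-type promoter bands should still exceed IgG, while IgG and the gene-free region should remain near background in both lines.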